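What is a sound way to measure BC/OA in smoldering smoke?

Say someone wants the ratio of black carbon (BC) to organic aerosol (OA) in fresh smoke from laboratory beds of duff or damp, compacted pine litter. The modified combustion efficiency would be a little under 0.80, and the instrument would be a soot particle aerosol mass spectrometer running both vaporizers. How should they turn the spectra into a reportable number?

Large carbon clusters, led by C₅⁺, make up around 90% of the apparent BC signal in this smoke. Adding all clusters therefore gives a higher BC/OA than thermal-optical analysis. Laser charring of organics is the likely, though unproven, reason. Use just C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48), which brings the ratio into agreement. More flaming smoke, at efficiencies of 0.90–0.94, doesn't need this cutoff.

You can't take the same behavior for granted on every instrument or at every laser setting, so collect filters in parallel. Analyze them by NIOSH-870, correct for adsorbed vapor, and take elemental carbon as BC and 1.8 times organic carbon as OA.

Next, compare high-resolution C₅⁺ and larger peaks per unit OA in one sample with the laser on and off. If they linger with it off, try a refit or subtract that signal after scaling it to laser-on OA. Resolved laser-only peaks point toward charring or real refractory material.

Finally, set both ratios beside the filter value. Report your usual sum if it agrees, C₁⁺–C₄⁺ if only that agrees, and the filter value otherwise.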